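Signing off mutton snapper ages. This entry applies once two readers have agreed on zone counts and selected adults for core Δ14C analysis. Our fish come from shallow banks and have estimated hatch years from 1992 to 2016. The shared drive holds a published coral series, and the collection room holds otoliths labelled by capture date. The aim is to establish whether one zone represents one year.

1. Assemble 25 to 30 known-age samples across several banks and three decades. Use whole age-0 otoliths or adult edges milled 0.2 mm deep beside the sulcus, because these show what local fish actually record.
2. Regress Δ14C on formation midpoint, with 95% prediction intervals to show the expected scatter.
3. Compare the coral's slope and level over shared years. Never skip this, since neither a high R² nor a nearby river rules out a high coral. Matching it biases age by about −(coral − known-age value)/|slope|, so an excess of 5‰ can conceal roughly two missed zones.
4. Mill and clean a channel around each core to exclude later growth. Assign its date as capture year − count + spawning fraction of the year + half the years sampled.
5. Sum squared residuals from the otolith line, repeating with ages shifted by ±1, ±2 and ±3 years. Counts are supported when zero wins, and are too low when adding years wins. Report near ties.
6. Confirm the nursery habitat, because estuarine or deep water can deplete cores. If it is unknown, record the result as inconclusive.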